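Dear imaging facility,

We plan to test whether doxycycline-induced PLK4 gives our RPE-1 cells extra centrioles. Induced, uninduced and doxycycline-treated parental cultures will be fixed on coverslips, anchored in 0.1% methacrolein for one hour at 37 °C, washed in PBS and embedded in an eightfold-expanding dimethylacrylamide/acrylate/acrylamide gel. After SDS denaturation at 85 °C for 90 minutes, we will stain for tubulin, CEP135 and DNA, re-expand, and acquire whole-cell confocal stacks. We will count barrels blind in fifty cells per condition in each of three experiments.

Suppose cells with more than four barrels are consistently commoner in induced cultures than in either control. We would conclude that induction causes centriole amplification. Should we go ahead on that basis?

A centriole has to stay in the gel, expand intact and take up antibody before we can count it. Methacrolein attaches polymerizable groups to proteins, so the PBS wash should remove spare reagent while leaving anchors available for the gel. Hot SDS then loosens the structure so it can expand. Incomplete anchoring or damaged epitopes could make centrioles faint, but that would tend to lower counts across conditions, and would hardly produce extra recognizable barrels only after induction.

Could one centriole become several objects? Uneven expansion can distort or tear structures, but at eightfold expansion a barrel should be roughly two micrometers wide. Confocal imaging can distinguish that shape from fragments or ordinary microtubules, and CEP135 supports its identity. Whole-cell stacks capture centrioles lying away from the main cluster. We might miss very short procentrioles around a parent, which would probably understate the effect of PLK4.

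Next we ask whether normal biology could cross the threshold. Cells ordinarily have two centrioles before duplication and four afterward, so simply shifting cultures toward S or G2 would not explain more than four. Failed cytokinesis could contribute, and the DNA stain would help reveal it. Even then, induction would have caused the excess, and your conclusion does not specify the route.

Finally, doxycycline-treated parental cells address effects of the drug itself, while uninduced cells capture the engineered line's background. Leaky PLK4 expression would raise that background and narrow the difference.

I would go ahead as planned. Given a consistent excess over both controls, I would be confident that induction causes centriole amplification. Some risk remains of underestimating its frequency, but the risk that this preparation creates the difference is low.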